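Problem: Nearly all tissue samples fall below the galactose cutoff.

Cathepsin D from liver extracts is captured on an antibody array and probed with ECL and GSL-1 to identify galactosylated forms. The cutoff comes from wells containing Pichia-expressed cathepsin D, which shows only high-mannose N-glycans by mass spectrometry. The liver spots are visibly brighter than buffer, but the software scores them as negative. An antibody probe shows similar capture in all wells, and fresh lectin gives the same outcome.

Replace the yeast-based cutoff with one from enzyme-digested liver protein. ECL, GSL-1 and EEL can bind yeast glycoprotein that has no detectable galactose. For ECL and GSL-1, that binding can exceed the signal of a galactosylated form, lifting the cutoff above true positives.

Digest liver aliquots with β1-4-galactosidase for ECL, or with α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Run mock digests, confirm removal independently and recheck capture. Working where signal rises with input, set each cutoff at the mean plus three standard deviations of replicate digested wells. If those wells remain well above buffer, investigate before using them. Accept a sample only if it clears the cutoff and loses signal on digestion.

Also probe with microvirin or ConA. Where either binds, the galactose lectin signal is ambiguous until galactosidase sensitivity or mass spectrometry supports it.

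This behavior rests on limited evidence, is not seen consistently across labs, and has no proven cause. Check it by comparing your Pichia wells with buffer for each lectin, and keep that control only where it is negative.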